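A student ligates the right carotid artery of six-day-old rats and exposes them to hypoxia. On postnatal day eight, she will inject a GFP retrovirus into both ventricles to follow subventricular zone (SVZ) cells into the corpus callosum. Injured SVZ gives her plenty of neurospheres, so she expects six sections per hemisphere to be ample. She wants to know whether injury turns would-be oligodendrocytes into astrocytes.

The virus arrives just two days after the insult, when dividing progenitors have been depleted.

**1. Which side should contain more GFP cells, and how should she sample?**

The left side should. Conventional retroviruses mark accessible cells that are dividing around the time of injection, and most are vulnerable progenitors. The resistant stem cells can raise neurosphere yield but are probably too rare to replace those targets.

She should harvest a pilot 48 hours after injection, while most labeled cells are still in the SVZ, and calculate R = right count / left count. She then needs about 1/R times as much injured tissue. If R were 0.5, six left sections would call for twelve right sections. The expectation rests on small groups in one model at one injection time, so her pilot should set the number.

**2. How can she investigate a shortfall?**

She should measure R again at the endpoint. A low starting value points to fewer founders or very early death, whereas a later decline points to poorer survival or expansion. Counting dividing SVZ cells in littermates on injection day and staining for apoptosis afterward helps separate these causes. Hypoxia-only shams will show whether the left side is a fair baseline.

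**3. Would a doubled astrocyte percentage demonstrate a fate switch?**

It would not. After about three weeks, she should stain for GFAP (astrocytes) and GST-pi (oligodendrocytes), keeping faint and double-negative cells separate because they may be immature. Each fate needs both a count and a fraction of its hemisphere's labeled cells. The count ratio is R × (right fraction / left fraction), with R taken from the corpus callosum at that age. At an R of 0.5, a doubled share means an unchanged number of labeled astrocytes. Before claiming a switch, she must also consider whether selective death removed oligodendrocyte founders or their progeny.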